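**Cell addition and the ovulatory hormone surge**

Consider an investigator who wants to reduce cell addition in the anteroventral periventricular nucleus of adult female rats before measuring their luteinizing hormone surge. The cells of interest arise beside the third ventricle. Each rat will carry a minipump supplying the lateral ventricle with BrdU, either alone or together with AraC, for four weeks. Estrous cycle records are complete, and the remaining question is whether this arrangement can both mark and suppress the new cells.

It can. Ventricular delivery becomes unreliable when progenitors divide far from the ventricles, as appears to happen for the medial amygdala. These progenitors lie beside one, so ordinary co-infusion is appropriate.

Infuse 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid at 0.11 µL/h for 28 days. Express suppression as 1 − (mean AraC count ÷ mean control count). Because other periventricular regions are exposed too, an altered hormone surge cannot be attributed to this nucleus alone.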